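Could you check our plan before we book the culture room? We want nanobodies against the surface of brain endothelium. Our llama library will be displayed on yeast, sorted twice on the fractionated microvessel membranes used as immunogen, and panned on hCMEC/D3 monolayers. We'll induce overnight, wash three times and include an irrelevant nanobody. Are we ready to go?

You're relying on a purified fraction to contain only what its name says. Things that purify together get attributed to one another. People collecting vesicles from flavivirus-infected cultures also pellet virions, for example, and can mistake the viral RNA for vesicle contents.

Your membranes can bring extracellular matrix through fractionation, so both immunization and sorting may favour clones against it. The monolayers then offer those clones more matrix. Recovery would rise above your control, and you'd overestimate how many surface binders you had.

Matrix binders can actually be the larger group, so allow another week to make subtraction plates. Grow hCMEC/D3 to 90% confluence, give them 4–6 days with 500 kDa dextran sulfate at a dose they tolerate, and remove the cells without enzymes. Check that matrix remains. From the very first round, always give the yeast two hours on it at 4°C before passing unbound ones to live cells. The problem arises from the antigen preparation and should apply to nanobodies too, so count recovery on both substrates each time and continue until cells clearly win.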